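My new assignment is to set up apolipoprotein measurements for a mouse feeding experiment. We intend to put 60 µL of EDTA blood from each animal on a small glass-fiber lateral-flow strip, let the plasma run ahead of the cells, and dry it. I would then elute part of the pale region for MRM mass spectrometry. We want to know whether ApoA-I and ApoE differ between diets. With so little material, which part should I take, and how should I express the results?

Map the strip first, cut every sample at one distance from the red cells, and normalize to total protein. That is my plan, although my instinct was to trim tight against the red edge to save material.

The trouble with that instinct is known from 250 µL of healthy human venous blood on one strip design. The nearest 5 mm is close to twice as rich in recoverable protein per area as the 15 mm after it, so the working cut there spans about 5 to 20 mm. I can't carry those distances over to a small mouse sample.

I'll load three strips from one terminal draw, divide them into successive 5 mm sections, elute each in the same volume, and compare total protein per area before any scaling.

For study samples, I'll calculate response × (mean total protein of all strips ÷ this strip's total). That cuts replicate variation by over half in the human case, making it my first choice here. Diet could change total protein itself, so I'll retain raw values. If the map shows a rich band, it stays out, and all my cuts begin where the profile flattens.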